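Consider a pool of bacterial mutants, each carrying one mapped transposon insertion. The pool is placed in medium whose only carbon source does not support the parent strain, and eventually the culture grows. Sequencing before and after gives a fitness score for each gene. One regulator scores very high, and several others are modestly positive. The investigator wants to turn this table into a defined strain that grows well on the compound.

A mutant that doubles d times multiplies by 2^d. Taking log2(final abundance/initial abundance) and setting the typical gene to zero therefore gives

fitness ≈ d(mutant) − d(typical).

Here d(typical) is about zero, so fitness simply counts doublings, however slowly they came. A huge score need not mean useful growth.

Now suppose that two repressors restrict different steps. Losing the first permits a trickle through the pathway. Losing the second achieves almost nothing, because the tighter block remains. Losing both could permit rapid growth, but that genotype is absent from the pool. It follows that neither a small score nor a failed single deletion excludes a partner.

The partner must be identified from other evidence. Among regulators with fitness above 1 and a t-score above 4, prefer one strongly enriched on related substrates, but not on a control, and adjacent to negatively scoring catabolic genes that could supply the complementary step.

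Construct both single deletions and the double simultaneously. This model assumes a native, repressed pathway and has little experimental support, so let replicated growth curves against the parent, on the target and its relatives, decide.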